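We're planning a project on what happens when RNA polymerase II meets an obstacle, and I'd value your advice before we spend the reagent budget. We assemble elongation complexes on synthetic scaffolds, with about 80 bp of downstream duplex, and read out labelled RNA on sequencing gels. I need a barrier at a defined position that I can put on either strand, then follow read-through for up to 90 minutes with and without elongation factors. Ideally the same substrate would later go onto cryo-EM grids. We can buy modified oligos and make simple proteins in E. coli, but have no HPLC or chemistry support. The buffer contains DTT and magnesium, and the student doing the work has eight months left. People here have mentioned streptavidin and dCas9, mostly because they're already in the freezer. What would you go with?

I'd go with streptavidin on an internal biotin with a long spacer, such as PEG4. It can go on either strand, tolerates DTT and magnesium, and lets your student start as soon as the oligos arrive. The spacer matters because streptavidin can fall off standard biotin-dT in duplex DNA, which would look like read-through. If you can only get standard biotin-dT, use traptavidin, a slower-releasing variant.

- Order vendor-purified oligos with the biotin 40 to 50 bp downstream, making one version for each strand.
- Assemble the elongation complex, then add at least a tenfold excess of streptavidin tetramer over total biotin for 15 minutes. If you immobilise complexes, use a tag on the polymerase.
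- Confirm occupancy by gel shift, since unbound DNA looks like read-through. Add about 10 µM free biotin with the NTPs to prevent rebinding.
- Include biotinylated DNA without streptavidin, because the modification itself may cause pausing, especially on the template strand.

Check that the shift on each duplex survives 90 minutes with free biotin at reaction temperature, without polymerase. Then pilot both strands over 90 minutes before buying more, as the non-template block may be leakier. Include TFIIS early to see whether stalled complexes have backtracked.

The same substrate can go onto grids, although the flexible linker may leave streptavidin poorly resolved. Remove excess protein first, and use monovalent streptavidin if complexes cluster.

My fallback would be EcoRI E111Q, an established Pol II barrier that you can make in E. coli, though it binds both strands. I'd choose dCas9 only if an R-loop interests you, since switching strands also changes which face the polymerase meets, complicating the comparison.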